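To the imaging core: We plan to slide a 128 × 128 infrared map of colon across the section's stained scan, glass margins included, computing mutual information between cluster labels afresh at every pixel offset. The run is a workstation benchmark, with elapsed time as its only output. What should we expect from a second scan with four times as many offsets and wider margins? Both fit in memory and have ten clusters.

Reply: Your candidate windows differ in something besides the quality of their match, and a score that responds to such a trait favours whichever candidates have it. In visual search, easily distracted people score well on learning to ignore distractions partly because they have more to suppress.

Here, windows mixing glass and tissue may outscore the true position, since mutual information counts tissue lying consistently on glass as agreement. Anyone wanting the location would need restricted mutual information, which penalizes those pairings.

That bias does harm only when the winning position is used, however, and you keep only the time. Your search visits every offset whichever one wins. Run it as planned, and expect it to take roughly four times as long.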